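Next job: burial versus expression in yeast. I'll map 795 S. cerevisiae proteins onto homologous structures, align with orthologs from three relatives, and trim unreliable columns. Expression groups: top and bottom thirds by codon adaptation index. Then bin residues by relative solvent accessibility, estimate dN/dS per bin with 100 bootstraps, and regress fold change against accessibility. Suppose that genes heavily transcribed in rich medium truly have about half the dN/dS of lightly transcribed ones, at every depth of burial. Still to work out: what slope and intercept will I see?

Let's write the lightly transcribed genes' dN/dS as f(r), where r is accessibility. The heavily transcribed genes then have f(r)/2. When we divide low by high, f(r) cancels whatever its shape, leaving 2 in every bin.

Our groups are defined by codon adaptation index, though, while the premise concerns transcription. Could that substitution change things? In S. cerevisiae, the index tracks expression in rich medium well, especially at the high end, and dropping the middle third makes outright swaps uncommon. Suppose 10% of each group belonged in the other. We'd get (0.9 × 2 + 0.1 × 1) divided by (0.9 × 1 + 0.1 × 2), or about 1.7. That lowers the line but leaves it flat. To tilt it, the misgrouped proteins would need to be numerous and to have a different dependence on burial, and we have no reason to expect that.

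We should also consider selection on synonymous codons, which lowers dS in highly expressed genes. That makes dN/dS understate the difference in protein constraint. But our premise is already a twofold difference in dN/dS itself, so we shouldn't discount it again. It would matter if we meant twofold relative to a truly neutral rate, in which case uncorrected dS would pull the line noticeably towards 1, mainly changing its height.

So we should see a slope indistinguishable from zero and an intercept near 2 for low over high expression, perhaps roughly 1.7 to 2 with imperfect grouping. If we divide high by low, the intercept will be about 0.5 to 0.6. The most buried bins may be noisier because they have fewer amino acid changes, so we'd weight by the bootstrap errors. Both groups' dN/dS can climb steeply towards the surface while their ratio stays flat.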